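When you transfect STAT1 to test interferon signaling, it can become phosphorylated on tyrosine 701 (Y701) without type I interferon signaling. People usually blame such background on transfection-induced interferon and expect receptor-knockout lanes to be blank. Yet the band can appear in cells lacking the receptor subunit IFNAR1, because STAT1 overexpression itself can cause phosphorylation without that receptor. This background can understate induction and mask defects.

The effect is known from unquantified blots in one setting, mouse embryonic fibroblasts transfected with Flag-STAT1α for 24 hours. There, untreated cells show a clear phospho-Y701 band, and IFNβ strengthens it only slightly. Secreted interferon may still contribute in cells that have the receptor. Transfected STAT1 gives similar bands in uninfected fibroblasts and those persistently infected with Sendai virus, although persistent infection cuts endogenous phospho-Y701 after IFNβ more than fivefold.

This background is not the general expectation. In human U3A cells, transiently expressed STAT1-GFP lacks tyrosine phosphorylation at rest and responds to IFNγ. In Huh-7 replicon cells given IFNα, pulled-down STAT1-GFP is phosphorylated in sensitive cells but not in signaling-defective ones, so the assay can reveal defects. Why the results differ isn't established, so you cannot predict yours from cell type, tag or dose.

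Measure endogenous STAT1 in untransfected cells whenever possible, because it can reveal a defect that transfected STAT1 misses. Blot total STAT1 alongside it, since lower abundance also lowers the phospho-Y701 signal and probably accounts for part of the deficit in persistently infected fibroblasts.

If you need the construct, start by blotting phospho-Y701 and total STAT1 in untransfected, control-plasmid and STAT1-transfected cells, each with and without one hour of IFNβ. Run the same samples in IFNAR1-knockout cells. A band that appears in untreated knockout cells with STAT1 but not with the control plasmid identifies background independent of that receptor. These controls diagnose the background but do not remove it.

If the resting signal is low and induction is clear in your signaling-competent cells, use the construct. If the resting signal is high and induction is weak, the first thing to try is bringing expression toward endogenous levels, by titrating the plasmid or using weak stable or inducible expression. Whether this removes the background isn't established, so repeat the check. Keep the construct if it then passes, and otherwise base your conclusions on endogenous STAT1.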